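When does a blank mean that nothing is there? Mosquito guts heavily infected with malaria parasites can show none when fixed in paraformaldehyde and stained with a particular surface antibody. The fixative probably changes the folded site that the antibody recognises.

Lipids spotted on a membrane can also escape a protein that normally binds them, if blocking protein is applied first and, possibly, covers them. In each case the target remains, while its ability to be bound is lost.

**Worked case**

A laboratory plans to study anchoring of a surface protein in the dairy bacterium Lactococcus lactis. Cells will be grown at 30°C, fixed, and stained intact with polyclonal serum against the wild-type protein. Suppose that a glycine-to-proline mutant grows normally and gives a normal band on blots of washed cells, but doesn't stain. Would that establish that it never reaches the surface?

The two measurements examine different states of the molecule, one unfolded and one folded. Unfolding uncovers sites that a compact structure can keep from any probe. The substitution, like the fixative or blocker, might make those sites unavailable, and the glycine would then be credited with a transport role that it lacks. Since this change is built into the protein, revising the preparation may not undo it.

In an autotransporter passenger, a single substitution can remove all polyclonal staining although export, function and blot detection continue, apparently because the conformation shifts. Whether this happens in Lactococcus needs testing. Record the mutant as undetected by this serum. Insert a small epitope tag into both versions, in an exposed region distant from the substitution, and verify expression. Then co-stain intact cells, including untagged and export-defective controls. Staining for the tag alone would place the mutant on the surface.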